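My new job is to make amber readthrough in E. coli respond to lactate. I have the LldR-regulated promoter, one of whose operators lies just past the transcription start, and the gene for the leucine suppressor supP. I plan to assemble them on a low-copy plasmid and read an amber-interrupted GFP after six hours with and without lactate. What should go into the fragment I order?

The natural first draft puts supP straight after the operator and trusts RNase P to trim the front, as it trims natural leaders. But that very junction can leave supP with no function at all. I need the operator for repression, so it stays. Between it and supP I'll add a self-cleaving hammerhead ribozyme, with its 5′ arm complementary to the tRNA's first bases and its cut immediately before nucleotide one. This restores activity in practice, which isn't established for a natural leader in that position. I'm ordering promoter, operator, hammerhead, supP.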